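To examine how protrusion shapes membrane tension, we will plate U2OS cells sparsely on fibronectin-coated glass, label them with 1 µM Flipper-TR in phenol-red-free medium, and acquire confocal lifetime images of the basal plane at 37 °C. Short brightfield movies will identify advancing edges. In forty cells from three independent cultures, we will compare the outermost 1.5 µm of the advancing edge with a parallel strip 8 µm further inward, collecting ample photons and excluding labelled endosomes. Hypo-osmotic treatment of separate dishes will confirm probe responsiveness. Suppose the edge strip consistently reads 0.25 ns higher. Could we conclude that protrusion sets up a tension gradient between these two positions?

A consistent 0.25 ns difference should be measurable with ample photons, and pairing strips within cells removes most variation between dishes. Lifetime is largely independent of probe concentration, and you have excluded the endosomes that could shorten the inner reading. Illuminating the probe can oxidise lipids, but both strips receive the same scan, so that is an unlikely source of the pattern.

The harder issue is that Flipper-TR senses lipid packing, which depends on composition as well as tension. Your fibronectin attaches the cells, but it also engages integrins, whose clustering and signalling can recruit cholesterol-rich, ordered membrane. New adhesions form densely within roughly the strip you have chosen at the edge, while the membrane 8 µm inward has a different population of contacts. Composition can move Flipper lifetimes by a nanosecond or more, so a modest local change could supply your whole signal at uniform tension. Hypo-osmotic treatment cannot exclude this, since it shows that the probe responds to swelling without showing that two regions read alike at equal tension.

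Spreading on fibronectin also flattens the edge into a lamellipodium about 200 nm thick, well below the depth of a confocal section. Your basal image therefore includes both upper and lower membranes there, but less of the upper membrane wherever the cell thickens. Any lifetime difference between those surfaces would appear as a gradient along the cell. Both effects would recur in all forty cells.

A real tension gradient is plausible, because cytoskeletal attachments resist membrane flow, but this result would not establish one, and there is a substantial risk of mistaking adhesion or geometry for tension. Report a longer lifetime at advancing edges, and use your movies to compare similarly flat, stationary edges to see whether it tracks protrusion. Reserve the tension claim until a mechanical measurement, such as tether pulling with allowance for cortical attachment, supports it.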